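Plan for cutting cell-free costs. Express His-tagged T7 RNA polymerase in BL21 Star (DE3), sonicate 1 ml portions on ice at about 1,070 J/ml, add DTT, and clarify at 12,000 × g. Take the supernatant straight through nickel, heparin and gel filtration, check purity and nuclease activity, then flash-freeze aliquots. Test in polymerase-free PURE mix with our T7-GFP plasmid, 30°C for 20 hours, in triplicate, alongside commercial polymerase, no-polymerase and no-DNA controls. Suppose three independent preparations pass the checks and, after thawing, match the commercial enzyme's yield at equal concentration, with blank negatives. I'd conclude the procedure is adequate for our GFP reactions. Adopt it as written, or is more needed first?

The claim at stake is narrow: that this procedure supplies polymerase good enough for your own GFP reactions. So what could produce a matching yield while leaving that claim false?

Sonication at about 1,070 J/ml could heat a small sample and damage the enzyme, and a 12,000 × g spin leaves some membrane fragments and ribosomes in the supernatant. But the portions are on ice, three columns follow, and activity is measured at the end. Damage or contamination serious enough to matter should appear in the purity check or the yield. At worst, incomplete clarification costs some column life.

Could something other than the added enzyme be making the signal? The PURE mix lacks polymerase, and a blank no-polymerase control excludes meaningful background transcription. The no-DNA control excludes fluorescence or template carried in with the reagents. The DE3 host also makes untagged T7 polymerase, but any trace surviving the nickel step would perform the same job.

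DTT can reduce nickel on some resins, while proteolytic nicking can impair T7 polymerase. However, BL21 lacks OmpT, the usual culprit for nicking, and three successful preparations would show that neither problem is preventing recovery of useful enzyme. Nucleases are tested directly, and freezing damage is covered because the comparison uses thawed aliquots.

The most substantial objection concerns the 20-hour endpoint. PURE reactions often plateau as translation resources run out, so a somewhat less active polymerase could reach the same final yield. Would that change your decision? It would matter if you were claiming equal specific activity or equal kinetics. You are asking whether the same concentration gives the same amount of GFP under your working conditions, and that is exactly what the endpoint measures. A titration or time course would answer a question you do not need answered.

Finally, independent preparations test the reproducibility of the procedure itself, beyond the pipetting variation captured by triplicates. If the results come out as you describe, your conclusion follows. Adopt it as written.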